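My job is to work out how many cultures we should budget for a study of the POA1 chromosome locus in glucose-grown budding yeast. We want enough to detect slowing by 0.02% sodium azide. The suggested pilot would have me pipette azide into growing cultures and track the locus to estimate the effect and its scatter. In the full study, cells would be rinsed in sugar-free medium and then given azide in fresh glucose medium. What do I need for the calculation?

I need an effect size from the treatment we will really use. In glucose-grown budding yeast, direct addition of 0.02% azide slows POA1 about twice as much as dosing after a sugar-free wash. The required number of cultures scales with the inverse square of the effect, so at equal scatter the suggested pilot would have me budget about a quarter of what we need.

I will run the pilot this way:

1. I will pellet log-phase cells and resuspend them in 1 mL of sugar-free medium.
2. I will wash four more times, with two 2-minute spins at 6000 rpm and then two 1-minute spins.
3. I will dilute them into 2% glucose medium at about pH 5.8, half with 0.02% azide and half without, at equal density.
4. After 30 minutes, I will image every 0.5 seconds for a minute and fit the effective diffusion coefficient, K.
5. For each independent culture, I will calculate slowing as 1 − K(treated)/K(control).
6. From the mean slowing, d, and its standard deviation, s, I will estimate n ≈ 8(s/d)² for 80% power at a two-sided 5% level, refining it with the t distribution if n is small.

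A labmate reading this asks, "Can we count on that to give us a clean ATP effect? And what if the pilot comes out weak or erratic?"

We can count on it to remove the mismatch between pilot and study. It will not isolate ATP, because this procedure lowers ATP by roughly 70% but also lowers internal pH by about a unit. If the pilot is erratic, I will check timing, density and medium pH, and measure ATP by luciferase assay. If the effect is simply small, we will budget more cultures. Both stages will use the wash, and our report will spell it out.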